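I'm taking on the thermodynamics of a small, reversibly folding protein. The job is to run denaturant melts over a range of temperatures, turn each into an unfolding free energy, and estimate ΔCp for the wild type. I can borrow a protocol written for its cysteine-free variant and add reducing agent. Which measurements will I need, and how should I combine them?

I can't let the variant vouch for the wild type. E. coli RNase H1 shows why: its apparent ΔG holds level below 15°C, even with reductant, yet removing one cysteine abolishes this. Fitting across that plateau gives a smaller ΔCp, since ΔCp is read from curvature. That is established for guanidinium chloride CD melts at pH 5.5 with 1 mM TCEP, so my protein needs its own test.

Using the actual wild type in a single buffer, I'll collect replicates at 5°C and 10°C, plus melts at five or more higher temperatures. I'll fit Gibbs-Helmholtz to the higher ones alone and see whether the cold replicates land within the prediction interval. The warm data must be good, because a loose interval or a similar distortion there could hide a plateau. A miss would reveal a deviation without telling me a cysteine was responsible.

If the cold values follow a well-constrained curve, I'll use every point. If they sit consistently above the interval, I'll fit the warmer range and report how much including them changes ΔCp.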